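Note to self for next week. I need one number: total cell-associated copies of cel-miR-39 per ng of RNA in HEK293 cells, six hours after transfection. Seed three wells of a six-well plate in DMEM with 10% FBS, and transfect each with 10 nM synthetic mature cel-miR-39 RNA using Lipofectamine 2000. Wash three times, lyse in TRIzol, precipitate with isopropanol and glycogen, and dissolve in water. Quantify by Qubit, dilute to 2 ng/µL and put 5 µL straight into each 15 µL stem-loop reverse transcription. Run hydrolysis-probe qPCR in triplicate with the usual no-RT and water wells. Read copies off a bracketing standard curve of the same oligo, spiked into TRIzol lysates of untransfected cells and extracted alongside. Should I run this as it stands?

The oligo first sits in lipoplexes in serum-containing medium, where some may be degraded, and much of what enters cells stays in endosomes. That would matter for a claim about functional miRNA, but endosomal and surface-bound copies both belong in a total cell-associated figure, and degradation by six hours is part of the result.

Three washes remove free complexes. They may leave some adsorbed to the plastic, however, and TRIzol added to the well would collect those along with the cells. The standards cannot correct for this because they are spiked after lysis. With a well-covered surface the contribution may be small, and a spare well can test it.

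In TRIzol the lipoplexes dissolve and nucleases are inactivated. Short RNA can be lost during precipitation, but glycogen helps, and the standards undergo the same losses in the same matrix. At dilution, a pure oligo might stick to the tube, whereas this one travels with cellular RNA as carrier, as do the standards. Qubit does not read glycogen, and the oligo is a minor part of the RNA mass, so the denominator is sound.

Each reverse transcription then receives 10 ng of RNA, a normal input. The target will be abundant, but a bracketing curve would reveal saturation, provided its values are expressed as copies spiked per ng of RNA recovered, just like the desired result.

Could anything else in the extract be counted as the oligo? Some DNA carries through TRIzol, and there is no DNase step. Reverse transcriptase can copy DNA as well as RNA, so a clean no-RT well would not fully exclude a contribution from it. That would matter if the cells held a gene or plasmid encoding the target. Here, however, cel-miR-39 is a nematode sequence with no gene in human cells, and the transfected material is synthetic mature RNA. There is neither DNA encoding the target nor an endogenous copy of the RNA, so DNase treatment would have nothing relevant to remove.

The design can be run as written with good confidence, putting 10 ng into each reverse transcription and reading copies from the co-extracted standards. The remaining question about plastic needs only a spare well on the same plate. It receives the same medium, complexes and washes without cells, and is then harvested with untransfected TRIzol lysate. Since bare plastic offers more exposed surface than a covered well, its signal is a rough guide to the largest likely non-cellular contribution and should not be subtracted.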